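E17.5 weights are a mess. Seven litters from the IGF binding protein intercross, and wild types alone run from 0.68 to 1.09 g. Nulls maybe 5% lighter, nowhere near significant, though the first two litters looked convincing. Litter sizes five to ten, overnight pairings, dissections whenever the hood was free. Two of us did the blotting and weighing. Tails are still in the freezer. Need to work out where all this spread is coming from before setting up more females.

My best bet is differences between litters, mostly age at dissection. Fetuses gain roughly 0.2 g a day at this stage, so irregular collection times on top of overnight mating could easily bury a 5% effect. I can check most of this without new mice.

1. I'll plot wild-type weights by litter, then against dissection time. Tight litters with different means would point to timing or another shared factor.
2. Litter size comes next, since fetuses in litters of ten tend to be lighter than those in litters of five.
3. I'll split by who weighed. An offset or wider scatter for one of us would suggest blotting, trimming or drying differences, so we'd agree on one method.
4. The frozen tails can go for sex PCR and repeat genotyping. Males run slightly heavier, and uneven sexes could have flattered the first two litters.

Then I'll fit weight against genotype, sex and litter size, with litter as a random effect and heterozygotes included. Plotting each null against its littermates' mean will show whether the deficit is consistent or those early litters were luck.

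If it holds, I'll size the next cohort from the within-litter SD. At 7%, I'd need about 30 fetuses per genotype for 80% power. I'll book a fixed hood slot and have one person weigh blind, recording placental weight and uterine position. If litters still vary widely, I'll shorten pairings to a few hours.

If this binding protein acts in the mother or placenta, it could also shift whole litters, which littermate comparisons would miss. In that case I'll add concurrent wild-type matings from our colony as a separate baseline, choosing litter numbers from the between-litter SD.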